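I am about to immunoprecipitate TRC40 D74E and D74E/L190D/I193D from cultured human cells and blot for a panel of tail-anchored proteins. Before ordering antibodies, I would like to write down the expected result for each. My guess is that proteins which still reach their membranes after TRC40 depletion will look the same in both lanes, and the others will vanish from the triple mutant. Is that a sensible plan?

Base your predictions on the transmembrane residues. Needing TRC40 and binding its groove are separate matters, and Sec61β drops with the aspartates despite having other routes. Expect most clients to drop too. Expect golgins with a central transmembrane histidine to persist or increase, possibly because the new negative patch accommodates them. That explanation is unproven, and mutating the histidine would test it. Add a D74E/L190K/I193K lane and compare bait-normalized signals with D74E. A persistent band that weakens with lysines probably still uses the groove. Consider groove-independent binding only if it survives both substitutions.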